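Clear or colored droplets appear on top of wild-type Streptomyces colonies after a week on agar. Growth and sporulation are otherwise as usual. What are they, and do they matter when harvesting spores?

They're exudate droplets, often called guttation, and they're normal on mature Streptomyces colonies. They are mostly water with secreted metabolites, and they bead up because the aerial surface is very hydrophobic. Any color comes from the strain's pigments, such as blue actinorhodin in S. coelicolor.

They don't matter for a routine spore prep, so harvest as usual once the lawn has its mature spore color.

- Add a few milliliters of sterile water, rub off the spores, vortex and filter through cotton wool.
- Spin them down and discard the supernatant, which removes most of the exudate. Add a water wash if the spores are for germination studies or bioassays, since the droplets can contain antibiotics.
- Resuspend in 20% glycerol and freeze.

Small craters left where droplets have dried are harmless too.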